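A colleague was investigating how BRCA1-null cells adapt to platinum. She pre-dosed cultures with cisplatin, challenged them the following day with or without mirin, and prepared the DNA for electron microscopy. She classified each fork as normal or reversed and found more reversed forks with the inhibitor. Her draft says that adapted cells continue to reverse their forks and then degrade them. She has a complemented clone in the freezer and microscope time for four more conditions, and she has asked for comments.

So far, the draft can say only that reversal frequency is mirin-sensitive. A pre-dose can increase PRIMPOL repriming, which competes with reversal and leaves gaps behind forks. MRE11 acts on that pathway too. Mirin suppresses detectable gaps and may divert forks into reversal, so it could produce her result even if there had been little to degrade.

First, she should measure degradation on fibers, with and without the pre-dose and mirin. She should label with IdU for 20 minutes, follow with CldU plus cisplatin for 60 minutes, and measure IdU tracts on two-color fibers. Challenge alone is the positive control and should shorten tracts by roughly 30%, an effect that mirin should prevent.

Second, she should thaw the complemented clone. Her four microscopy conditions should be challenge alone and pre-dose plus challenge in each line, all without mirin. This is the crucial comparison, because complemented cells protect their reversed forks, so a decline there points to reduced formation. They also adapt more weakly, so she needs enough replicates to detect a drop of about a third.

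Third, she should score internal single-stranded gaps on daughter arms in every sample, excluding gaps at the junction. Repriming can roughly double the gapped fraction. Her existing images will show whether mirin lowers it, which would mean the drug does more than protect regressed arms. She should confirm gaps through S1 nuclease shortening of fibers.

Fourth, she should test the cause. PRIMPOL depletion should restore degradation in pre-dosed null cells, while overexpression in complemented cells should increase gaps and reduce reversal.

If pre-dosed null cells show mirin-sensitive shortening, her interpretation stands. Intact tracts, extra gaps and less reversal in the complemented clone would instead support suppressed formation. She should word either conclusion carefully, since fibers miss short resection and the evidence comes from few cell lines. Redirection is still hypothetical, and mirin might simply keep gaps from enlarging.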